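Any score with an unnoticed second ingredient will favour the samples that have most of it. Take people sorting images that are flashed and then masked. Some images are harder to see, and a sorting rule that puts those together gets better marks, probably because "I saw nothing" hints at the answer. Unequal visibility passes for better processing. Now come to the bench.

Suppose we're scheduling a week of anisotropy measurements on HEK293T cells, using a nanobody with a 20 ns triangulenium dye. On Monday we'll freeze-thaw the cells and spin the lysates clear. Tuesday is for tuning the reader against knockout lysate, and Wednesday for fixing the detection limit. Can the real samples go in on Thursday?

Our second ingredient is nucleic acid. Just as poor visibility earns marks without better processing, DNA and RNA can raise anisotropy without any target, with viscosity the suspected reason. We could spend Tuesday chasing an optical fault that doesn't exist, and on Wednesday accept a needlessly poor limit.

So change Monday. Those polymers stay dissolved through a hard spin, and they're your first suspect. Put 5 mM magnesium chloride in the lysis buffer and allow 90 minutes at 37 °C with a nuclease that cuts both DNA and RNA. Spend Tuesday increasing dose or time until the background stops falling. Keep Thursday only if Wednesday's limit comes from blanks digested to that plateau.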